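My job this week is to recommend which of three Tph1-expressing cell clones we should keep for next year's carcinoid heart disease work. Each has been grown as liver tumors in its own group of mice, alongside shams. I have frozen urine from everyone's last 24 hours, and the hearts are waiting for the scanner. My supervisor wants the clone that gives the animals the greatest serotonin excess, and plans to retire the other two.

What reaches mouse urine is a mixture of unchanged serotonin, its glucuronide and its oxidation product, 5-HIAA. That last fraction can stay nearly flat while right heart valves thicken, so ranking by the familiar clinical marker could cost us our best clone. I will assay unconjugated serotonin and creatinine, calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] per mouse, and rank clones by their mean rise above sham. Since labs disagree about these markers, I will also run 5-HIAA and check both against valve volumes before we retire anything.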